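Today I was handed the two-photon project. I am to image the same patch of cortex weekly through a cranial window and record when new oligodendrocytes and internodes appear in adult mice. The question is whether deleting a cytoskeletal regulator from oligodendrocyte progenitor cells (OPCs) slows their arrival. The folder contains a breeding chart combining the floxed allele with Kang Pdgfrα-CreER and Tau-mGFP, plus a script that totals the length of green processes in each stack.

A quick total would report every green process as new myelin, when much of it might not even belong to the lineage. I trust Kang with Rosa26-YFP, but with Tau-mGFP it can fill the cortex with signal by day 7 and still at day 30. That labeling is in the tissue, so a different microscope won't remove it, and it can follow even a lone tamoxifen injection. Neurons might be responsible, though that is untested and the evidence overall is narrow.

I'll redraw the chart around the lower-efficiency Rivers Pdgfrα-CreERT2 line. Before any surgery, I want fixed sections from both days showing discrete cells, with vehicle and Cre-negative mice for comparison. Some OPCs will glow too, so I must score actual internodes and use PDGFRα staining to check that OPC labeling matches between genotypes.

With only around half of OPCs recombining, I could miss a real delay. I'll assay deletion separately and keep a Kang cohort free of Tau-mGFP. Those mice will drink 0.2 mg/mL EdU from day 7 for about 24 days. If virtually all their OPCs are labeled, the density of EdU-positive, CC1-positive cells will give me an independent test of oligodendrocyte production.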